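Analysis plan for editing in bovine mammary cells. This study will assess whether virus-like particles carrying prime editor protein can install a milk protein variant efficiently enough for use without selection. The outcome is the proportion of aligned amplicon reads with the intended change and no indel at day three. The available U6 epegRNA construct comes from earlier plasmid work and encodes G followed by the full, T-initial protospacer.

A quick verdict of "too inefficient" could blame the particles for a guide design problem. Because delivered ribonucleoprotein is scarce and transient, an appended G can reduce editing around three- to fivefold at certain loci. We will therefore judge feasibility only after testing two 20-nucleotide spacers, one retaining T and one substituting G for it. Both will be packaged in parallel with the existing construct and compared in replicate at equal, nonsaturating particle doses. Since evidence across loci is sparse, we will assume no particular gain and base our conclusion on the best measured design.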